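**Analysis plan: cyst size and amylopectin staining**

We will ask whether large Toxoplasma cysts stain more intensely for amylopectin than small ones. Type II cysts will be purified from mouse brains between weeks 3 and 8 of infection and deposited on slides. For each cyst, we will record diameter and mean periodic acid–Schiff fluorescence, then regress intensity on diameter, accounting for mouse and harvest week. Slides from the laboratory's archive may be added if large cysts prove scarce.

The natural first move is to combine every available slide, but preservation could then distort the slope. Purified mouse brain cysts fixed and held in −20 °C methanol retain their overall time trend yet fluoresce less than paraformaldehyde-fixed cysts kept in cold buffer. Large cysts drawn from methanol archives would thus look misleadingly low in amylopectin.

All new slides will receive 4% paraformaldehyde in phosphate-buffered saline for 30 minutes, followed by storage in that buffer at 4 °C. Only slides preserved this way will enter the regression.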